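A biochemist would naturally assume that unlabelled fatty acids mean no synthesis. Yet trypanosome parasites fed carbon-13 acetate make fatty acids without detectable enrichment, probably because a large pool, partly scavenged from serum, swamps the new molecules. Radioactive carbon, which has almost no background, reveals the synthesis.

Similarly, a working gene-editing guide can look inactive against a plasmid injected into zebrafish embryos. Unedited copies in the cytoplasm probably outnumber edited ones in nuclei, so the nuclei are isolated first. In both cases, a small changed fraction seems to disappear into a large unchanged one.

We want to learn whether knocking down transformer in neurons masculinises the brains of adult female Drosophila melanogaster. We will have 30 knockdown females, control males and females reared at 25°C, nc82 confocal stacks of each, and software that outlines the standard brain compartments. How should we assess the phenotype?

Each outline would enclose both responsive and unresponsive tissue, and the latter drags any proportional change toward zero.

- New fatty acids and nuclear plasmid correspond to the male-enlarged regions, which occupy under 5% of the neuropil.
- The existing lipid pool and cytoplasmic plasmid correspond to the other tissue inside each outline.
- "No synthesis" and "inactive guide" correspond to "no masculinisation".

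Even a fully transformed protocerebrum could thus be reported as scarcely altered.

No new label or purification is needed here, since ordinary slices display the regions clearly. Train on controls to recognise the male's thicker dorsal arch, expanded ring around the mushroom body peduncle, and larger lateral junction and pars intercerebralis region. Give the first three priority over glomeruli. Then score knockdowns blind, mixed with fresh controls, which should be sexed almost perfectly. Partly enlarged regions can already look male, so report a male appearance as masculinisation without claiming that it is complete.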